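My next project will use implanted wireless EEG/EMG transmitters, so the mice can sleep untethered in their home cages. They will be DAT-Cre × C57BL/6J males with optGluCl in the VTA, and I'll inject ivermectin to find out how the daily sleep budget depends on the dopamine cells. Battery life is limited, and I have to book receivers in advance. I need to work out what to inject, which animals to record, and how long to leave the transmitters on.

A sleep record after ivermectin contains the drug's own effect as well as any effect of silencing. Going wireless won't alter that. At 10 mg/kg i.p., these males are awake more and get less NREM and REM sleep even without a working channel, so vehicle sessions alone can't tell me what the cells contribute.

I'll therefore begin at 5 mg/kg, which changes sleep when both subunits are present and leaves β-only mice detectably unchanged for 48 hours. That means buying transmitters for a β-only group too, and screening the dose in them with recording switched on a day beforehand.

Could I save batteries by stopping the controls after two days? No, because the drop in dark-phase waking runs from day two to day four, and I need controls for those same nights.

Every mouse will get vehicle and then drug, volume-matched, at lights-on. My estimate will be (drug − vehicle) in α+β mice minus (drug − vehicle) in β-only mice, tested as a group × treatment interaction. I'm booking receivers for both groups, covering baseline and four days after each injection.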